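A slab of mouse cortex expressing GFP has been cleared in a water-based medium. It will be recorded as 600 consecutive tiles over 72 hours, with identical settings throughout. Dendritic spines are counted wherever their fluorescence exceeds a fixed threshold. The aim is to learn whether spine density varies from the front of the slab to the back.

Model a spine's signal as I = B × S(t) × P(d), where B is starting brightness, S is the fraction surviving waiting time t, and P is the fraction surviving light dose d. Later tiles have waited longer, so fewer spines cross the threshold. Reducing illumination improves P but leaves S untouched.

The medium must therefore help. Adding 1% (w/w) EDTP (Quadrol) raises B and slows both declines. Because it can wash out, include it in matching solution, gel and bath alike. Its effect on S is poorly quantified, so remeasure tile one afterward.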